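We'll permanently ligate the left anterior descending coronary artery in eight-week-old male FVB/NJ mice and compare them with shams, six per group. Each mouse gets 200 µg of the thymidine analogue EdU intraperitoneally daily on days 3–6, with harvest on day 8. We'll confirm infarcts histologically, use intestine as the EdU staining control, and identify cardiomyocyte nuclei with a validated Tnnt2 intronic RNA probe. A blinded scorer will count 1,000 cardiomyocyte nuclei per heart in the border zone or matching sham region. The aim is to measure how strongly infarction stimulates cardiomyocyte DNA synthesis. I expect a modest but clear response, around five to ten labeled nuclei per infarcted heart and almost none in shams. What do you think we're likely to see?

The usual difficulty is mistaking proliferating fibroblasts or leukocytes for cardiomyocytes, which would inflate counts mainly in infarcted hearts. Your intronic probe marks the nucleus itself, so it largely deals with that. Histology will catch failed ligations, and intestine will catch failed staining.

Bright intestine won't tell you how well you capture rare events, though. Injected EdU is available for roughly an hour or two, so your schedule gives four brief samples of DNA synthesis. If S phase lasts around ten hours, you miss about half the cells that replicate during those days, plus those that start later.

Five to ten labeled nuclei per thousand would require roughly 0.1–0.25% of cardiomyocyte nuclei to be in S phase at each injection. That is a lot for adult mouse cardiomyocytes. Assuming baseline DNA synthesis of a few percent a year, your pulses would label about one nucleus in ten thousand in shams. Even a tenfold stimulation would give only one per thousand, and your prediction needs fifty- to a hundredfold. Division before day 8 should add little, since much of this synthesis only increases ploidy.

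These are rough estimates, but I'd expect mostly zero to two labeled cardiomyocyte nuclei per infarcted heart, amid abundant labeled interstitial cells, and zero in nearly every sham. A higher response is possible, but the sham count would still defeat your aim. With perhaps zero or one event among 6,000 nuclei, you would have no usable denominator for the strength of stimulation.

An absolute difference would get around the empty denominator, but it would describe the response fairly only if your injections coincide with it. You stop labeling on day 6, while surviving myocardium goes on adapting for weeks. If most cardiomyocytes start replicating later, even an exhaustive count would just measure the quiet period precisely.

Your protocol alone can't tell me whether they do. What has been found experimentally is that cardiomyocyte labeling in young adult FVB/NJ males tends to crest about two weeks after permanent ligation, at around half a percent in the border zone. The first week yields something like a tenth as much at best. That puts your likely count at the bottom of my range, mostly zero or one per heart and hard to tell from sham.

I would shift the daily 200 µg injections to days 12–15, harvest on day 17, and report the difference from shams with each mouse as a replicate. Because that schedule rests on slim evidence, include a few infarcted mice on your original schedule to confirm that labeling rises later. Positives will still be rare, so count about 5,500 border-zone nuclei per heart.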